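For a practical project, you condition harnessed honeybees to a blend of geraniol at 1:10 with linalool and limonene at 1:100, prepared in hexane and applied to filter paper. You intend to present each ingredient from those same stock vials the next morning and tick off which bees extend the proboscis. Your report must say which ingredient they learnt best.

Question 1: Would equally frequent responses establish equal learning?

Answer: They would not. A strong odour can trigger extension even when poorly remembered, and a tick cannot show the difference.

Question 2: Would presenting everything at 1:100 solve this?

Answer: It probably would not, because all three could still be at ceiling.

Question 3: What should you add?

Answer: Present all three at 1:1000 first, tenfold below the weakest training concentration, after checking that other bees can learn and distinguish them there. The best-learnt ingredient should keep drawing responses while the others fade.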